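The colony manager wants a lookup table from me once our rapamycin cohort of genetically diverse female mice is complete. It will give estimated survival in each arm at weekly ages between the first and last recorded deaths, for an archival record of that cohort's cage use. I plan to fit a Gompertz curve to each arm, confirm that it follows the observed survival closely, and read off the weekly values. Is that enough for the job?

I would worry if I were using the slope to say that rapamycin slows aging. In mice like ours, the benefit can fall quite differently on slope and baseline when another cohort is fed and housed differently, so that claim needs independent repetition.

This table only fills in ages within the same cohort's observed range. I am giving neither parameter a biological meaning, and I am carrying neither to other animals. All I need is a curve that follows these data.

I will fit each arm by maximum likelihood, allowing for censoring and measuring t from treatment onset. Survival is then S(t) = exp[−(a/b)(exp(bt) − 1)], where a is baseline hazard and b is slope. I will overlay that on the Kaplan–Meier curve, as planned, to confirm the close fit. Any other parameter pair that traced nearly the same curve would give nearly the same table.

No second cohort is needed. With the overlay confirmed, I will calculate the weekly values and send them to the manager.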